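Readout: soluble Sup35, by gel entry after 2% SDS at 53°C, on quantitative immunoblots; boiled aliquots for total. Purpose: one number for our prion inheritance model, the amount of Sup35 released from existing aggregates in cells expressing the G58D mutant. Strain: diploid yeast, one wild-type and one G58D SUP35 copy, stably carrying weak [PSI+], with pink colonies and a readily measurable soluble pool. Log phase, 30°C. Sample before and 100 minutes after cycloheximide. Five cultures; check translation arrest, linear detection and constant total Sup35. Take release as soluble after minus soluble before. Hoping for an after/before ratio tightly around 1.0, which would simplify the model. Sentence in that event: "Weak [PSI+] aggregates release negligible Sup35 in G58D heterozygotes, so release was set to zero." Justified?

I need the amount of Sup35 leaving aggregates, and I am measuring the soluble pool at two times. SDS at 53°C should leave the amyloid polymers out of the gel while letting monomer enter. Verified arrest removes new synthesis, constant total argues against appreciable degradation, and linear detection of a readily measurable pool means I should see a real change.

But a soluble molecule has another exit, because it can join an aggregate. Cycloheximide stops translation without directly stopping addition to fibre ends. After minus before is therefore release minus capture, and total Sup35 stays constant whichever way the protein moves.

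Could capture be small enough to ignore? The strain stably keeps weak [PSI+], so its aggregates must take up enough protein to offset dilution by growth. With a doubling time of roughly 100 minutes, net uptake at the pre-drug rate would be about 0.7 times the aggregated pool over my interval. That is far from negligible. G58D may impair incorporation, but stable inheritance shows that incorporation continues in this heterozygote, and the soluble pool supplies substrate when the drug goes in.

So if release were really zero, I would expect soluble Sup35 to fall once synthesis stopped. A ratio of 1.0 would mean either that release balances continuing capture or that both become negligible in cycloheximide. The first could involve substantial release, and the second would say little about growing cells. Five tightly agreeing cultures cannot distinguish these, since both predict the same blot. Setting release to zero while keeping capture in the model would even predict a decline that I had not seen.

The sentence is not justified. For a ratio near 1.0, I would write, "Soluble Sup35 showed no net change during 100 minutes of translation arrest." I will keep release as a free parameter and use the result only to constrain release to approximately equal capture under those conditions.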